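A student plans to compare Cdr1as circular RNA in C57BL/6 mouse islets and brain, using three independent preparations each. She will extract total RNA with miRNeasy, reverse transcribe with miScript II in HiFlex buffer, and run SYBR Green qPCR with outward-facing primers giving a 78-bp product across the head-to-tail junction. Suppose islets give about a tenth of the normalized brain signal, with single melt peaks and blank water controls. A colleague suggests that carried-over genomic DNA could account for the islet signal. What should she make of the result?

Your colleague's worry turns on whether genomic DNA contains a template for these primers. miRNeasy can carry over some DNA, and a water control would not reveal it. On the chromosome, however, your primers point away from each other, and the head-to-tail junction exists only after back-splicing. DNA would need a tandem duplication or similar rearrangement to give that 78-bp product, and there is no reason to expect one in C57BL/6 mice. Mispriming is also unlikely to produce a single melt peak matching that of brain.

The comparison is more exposed through its denominator. Reference transcripts need not be equally abundant in islets and brain, and islet RNA can suffer from pancreatic RNases, so these effects may not cancel. They could plausibly shift the ratio by roughly twofold or a few-fold, but they would not create a junction signal. Similar reference Cq values per nanogram of intact RNA would be reassuring.

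I would read this as real Cdr1as expression in islets, at about a tenth of the brain level relative to your chosen reference. Genomic DNA is not a credible explanation. A no-RT reaction and sequencing the product once would document that cheaply, but I expect both to leave your conclusion unchanged.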